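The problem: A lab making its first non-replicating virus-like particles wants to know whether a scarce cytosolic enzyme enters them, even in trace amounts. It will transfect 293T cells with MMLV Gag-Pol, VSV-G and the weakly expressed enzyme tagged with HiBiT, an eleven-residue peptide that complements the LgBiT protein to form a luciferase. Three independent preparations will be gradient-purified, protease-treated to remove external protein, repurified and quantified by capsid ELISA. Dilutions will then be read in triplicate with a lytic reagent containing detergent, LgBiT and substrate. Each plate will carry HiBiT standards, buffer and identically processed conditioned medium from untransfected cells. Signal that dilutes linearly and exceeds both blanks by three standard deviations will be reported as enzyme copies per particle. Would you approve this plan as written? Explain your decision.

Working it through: The plan depends on untransfected medium showing what a preparation would read if no enzyme had entered the particles. Yet that medium contains neither viral protein nor the products of transfection, so I would ask how a sample could beat it without any packaging.

Free enzyme stuck to the outside is one route, but protease treatment and repurification should largely remove it. Reagent background and plate variation are covered by the buffer wells and standards. Neither gives me a reason to object.

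A harder question is whether the light requires HiBiT at all. LgBiT has, as a known property of the reagent, a faint activity of its own, and a peptide or protein surface that stabilises it could raise that activity. Lysis exposes it to concentrated Gag and Pol products that both blanks lack. Even very feeble complementation by thousands of viral proteins per particle could rival a tag present in only an occasional particle. That signal would survive protease treatment, dilute linearly and recur in all three preparations. I do not know that MMLV proteins do this, and for abundant cargo I would disregard it, but a trace claim with a threshold set by very quiet blanks has no such margin.

The light could also come from real enzyme in the wrong container. VSV-G is known to promote the release of vesicles, which carry cytosol, protect it from protease and can overlap retroviral particles on gradients. Untransfected cells have no tagged enzyme to reveal this, and dividing by capsid would credit it all to the particles. I consider this the likelier of the two errors, although either could produce the entire result.

So I would not approve the plan as written, and I am confident that its blanks cannot support the claim. Make particles with the untagged enzyme and read them at matched capsid concentrations as the true assay blank. Also process an equal amount of medium from cells given tagged enzyme and VSV-G without Gag-Pol. Report average copies per particle only for signal clearly exceeding what those backgrounds together explain.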